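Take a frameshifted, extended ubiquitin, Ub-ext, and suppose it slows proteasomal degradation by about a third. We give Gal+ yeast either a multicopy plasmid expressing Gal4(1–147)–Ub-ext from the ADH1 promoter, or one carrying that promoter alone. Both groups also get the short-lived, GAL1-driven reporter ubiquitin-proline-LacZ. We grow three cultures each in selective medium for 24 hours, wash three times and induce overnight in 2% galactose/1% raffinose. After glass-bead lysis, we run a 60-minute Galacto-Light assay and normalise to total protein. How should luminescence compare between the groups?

Your luminescence reports the amount of active β-galactosidase, which depends on how fast it is made as well as how fast it is destroyed. If synthesis were equal, slowing degradation by a third would raise the steady-state level about 1.5-fold, or somewhat less once dilution by growth is counted.

The difficulty is that synthesis is unlikely to be equal. Gal4(1–147) contains the DNA-binding and dimerisation regions of Gal4 but lacks its main activation domain. It recognises the very sites in the GAL1 promoter that your cells' own Gal4 must occupy to induce the reporter. Native Gal4 is scarce, while your fusion comes from a strong promoter on a multicopy plasmid and has 24 hours to accumulate before induction. It should therefore compete for those sites, and the promoter-only control has no such competitor. A fall in transcription of just one third would cancel the whole stabilisation effect, and the likely excess of fusion should do considerably more, even if it is turned over fairly quickly. If Ub-ext had no effect on the proteasome at all, you would still see the groups differ, with the fusion group dimmer.

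The same competition could also reduce expression of the native GAL genes and slow growth on galactose. That is probably secondary, and normalising to protein corrects for the smaller harvest, but it cannot correct for reduced reporter transcription.

I would expect lower luminescence with Gal4(1–147)–Ub-ext, plausibly by severalfold as a rough estimate, even though degradation really is slower. To see the proteasome effect, express Ub-ext without the Gal4 domain, or drive the reporter from a Gal4-independent promoter. If you must keep these constructs, add a Gal4(1–147)-only control and normalise each group to a matched, stable Ub-Met-LacZ reporter, or measure decay directly in a chase, where the half-life should be about 1.5 times as long.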